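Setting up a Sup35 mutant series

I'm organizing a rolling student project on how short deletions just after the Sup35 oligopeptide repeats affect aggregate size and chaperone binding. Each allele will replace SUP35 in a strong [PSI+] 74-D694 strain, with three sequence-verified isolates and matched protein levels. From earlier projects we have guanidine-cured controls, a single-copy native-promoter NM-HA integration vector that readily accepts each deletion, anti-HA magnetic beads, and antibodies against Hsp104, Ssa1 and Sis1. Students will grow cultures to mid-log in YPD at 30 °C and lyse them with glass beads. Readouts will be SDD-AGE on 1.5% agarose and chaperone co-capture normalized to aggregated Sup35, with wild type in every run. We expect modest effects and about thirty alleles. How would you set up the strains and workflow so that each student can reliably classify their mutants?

The choice that shapes everything else is which protein the students capture. The NM-HA vector is convenient, and putting each deletion into it would avoid mixing mutant and wild-type prion domains. A single native-promoter copy also avoids gross overexpression. However, it still adds a second source of prion domain, lacking the large C-terminal region. That fragment would join the full-length polymers and could change their growth, fragmentation and accessibility to chaperones. Each deletion could also alter how much fragment is incorporated. With modest effects, students might classify properties of mixed aggregates, and a tagged wild type would not cancel that allele-specific distortion.

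Using NM-HA alone is impossible because the C-terminal region is essential. An HA tag between the M and C regions of full-length Sup35 is generally tolerated, however, and lets you keep the beads while studying one protein species.

A second risk is that a deletion destabilizes the prion or selects a different variant during replacement, which would resemble a direct effect on size or binding. Three isolates help, but could all shift alike. Other concerns are better covered. Cured controls reveal background and binding to soluble Sup35, matched levels address abundance, and normalization accounts for differing aggregate recovery. Glass-bead lysis and 1.5% agarose are suitable for SDS-resistant polymers.

I would make two provisions. First, leave the NM-HA vector aside and build every allele as the sole, full-length, internally tagged copy at SUP35, after confirming that tagged wild type matches untagged in colony colour and SDD-AGE. Second, have students check colour and stability before biochemistry, crossing altered isolates to a cured wild type and checking that wild-type progeny recover the strong variant. They can then run your planned assays, calling size and binding increased or decreased only when all three isolates fall outside wild-type variation, and listing prion loss or variant change separately. I am fairly confident this removes the main risk of misclassification, although the smallest effects may remain unresolved.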